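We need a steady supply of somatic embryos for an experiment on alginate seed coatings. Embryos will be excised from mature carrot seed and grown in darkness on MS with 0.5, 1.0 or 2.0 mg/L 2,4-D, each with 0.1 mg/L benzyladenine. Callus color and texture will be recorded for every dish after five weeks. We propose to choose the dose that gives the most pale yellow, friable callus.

The analysis will proceed as proposed. Media like these give brown, dying callus from mature Catalpa bungei embryos, which call for high cytokinin and selection of compact green tissue. Our material is carrot, in which 2,4-D reliably induces embryogenic callus, so that concern does not apply. For each dish, we will divide the explants bearing yellow, friable callus by the explants plated, then compare doses using dishes as replicates. We will adopt the best dose after confirming that its callus forms embryos on hormone-free MS.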